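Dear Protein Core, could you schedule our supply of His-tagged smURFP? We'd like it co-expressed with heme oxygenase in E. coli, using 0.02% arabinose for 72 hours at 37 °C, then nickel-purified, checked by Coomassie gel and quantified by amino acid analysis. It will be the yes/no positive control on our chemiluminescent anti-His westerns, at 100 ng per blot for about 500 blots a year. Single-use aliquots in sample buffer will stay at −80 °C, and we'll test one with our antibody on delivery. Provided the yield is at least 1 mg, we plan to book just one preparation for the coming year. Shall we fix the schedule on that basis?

Five hundred blots at 100 ng each consume 50 µg a year. A 1 mg preparation is twenty times that, so even generous allowances for dead volume, repeats and discarded aliquots leave plenty. Quantity would not be a reason to book a second run.

The feature of smURFP that could complicate things is its chromophore. It needs biliverdin, which the heme oxygenase supplies, and a preparation can contain a substantial fraction of protein without it. That would matter for a fluorescence standard. An anti-His antibody, however, recognises the tag whether or not biliverdin is attached, and amino acid analysis measures the protein independently of chromophore occupancy. Nor should fluorescence interfere with chemiluminescent detection, which uses no excitation light.

Seventy-two hours at 37 °C is a long expression, so I wonder about proteolysis and loss of the tag. Nickel purification selects for molecules that retain it, the Coomassie gel will reveal substantial degradation, and the delivery test asks directly whether this material gives a band with the antibody that will be used. That test also covers the preference some anti-His antibodies have for a particular tag position. A little contaminating protein or residual dimer would not spoil a yes/no result, and 100 ng of a protein this small is several picomoles of tag, normally an easy signal.

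Storage is the remaining consideration. Denatured protein in sample buffer at −80 °C should comfortably last a year, and single-use aliquots remove repeated freezing and thawing. The protein does not need to retain its fold or activity, and a modest decline in band intensity would leave it fit for this purpose. A second batch would therefore add labour without solving any likely problem.

I would fix the schedule as proposed, with one preparation for the coming year on the stated condition of at least 1 mg.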